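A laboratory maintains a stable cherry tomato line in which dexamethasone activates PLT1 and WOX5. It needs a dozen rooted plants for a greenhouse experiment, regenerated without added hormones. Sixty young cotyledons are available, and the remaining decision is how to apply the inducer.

Lay the cotyledons on medium free of hormones and dexamethasone, and place on each upper surface an alginate bead equilibrated in 10 µM dexamethasone. Expect embryos in about four weeks, and move them to inducer-free medium once they are cotyledonary. Supplying that concentration throughout the medium covers explants with structures that arrest at the globular stage. A bead gives fewer embryos, but they can become whole plants. The evidence is qualitative, and the lower total dose may explain the benefit, so check rooted plants per explant against a few cotyledons on dexamethasone medium.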